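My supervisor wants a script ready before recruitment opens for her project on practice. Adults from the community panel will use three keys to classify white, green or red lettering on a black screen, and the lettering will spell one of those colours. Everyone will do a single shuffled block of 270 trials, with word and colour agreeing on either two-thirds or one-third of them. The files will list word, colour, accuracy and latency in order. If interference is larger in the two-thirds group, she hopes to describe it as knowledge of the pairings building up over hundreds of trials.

Would I need hundreds of trials of learning to get that pattern? One remembered encounter per word could be enough. People answer faster when a word calls for the response it called for last time. In the two-thirds group, that happens on four in six congruent trials and only one in six incongruent trials. In the other group, it happens on two in six of either kind. A hypothetical 30 ms advantage would create a 15 ms group difference in interference.

In fact, allowing for these matches eliminates the difference in opening blocks of the three-colour keypress Stroop task, whereas allowing for previous-trial congruency leaves roughly half. Not all labs obtain the same result, so my script has to check it here.

First I'll walk through each complete file, storing the latest required key for every word, however old the entry gets. Each trial receives `match` = +0.5 if its key equals the stored one and −0.5 if it doesn't, along with the lag. Filtering beforehand would point me to the wrong encounters.

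Next I'll remove each word's debut, errors, trials following errors, and trials whose word was last answered incorrectly. With one block per person, I have no block order to handle.

On those rows I'll fit latency with `congruency * group` in a multilevel model, then refit with `match` added. Finally I'll include whether the response repeats from the preceding trial, and split `match` into lag 1, lag 2 and lag 3 onward. That stops back-to-back repeats from setting the adjustment for distant ones.

Should little change, she gets both fits and we retain the original estimate. Should a portion remain, I'll report it and suggest separate words, equally often congruent in both groups, to tell learned pairings from general control. Should the interaction sit close to zero with a tight interval, I'll tell her the latest encounter can account for it, and we'll leave gradual learning out of the conclusions.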